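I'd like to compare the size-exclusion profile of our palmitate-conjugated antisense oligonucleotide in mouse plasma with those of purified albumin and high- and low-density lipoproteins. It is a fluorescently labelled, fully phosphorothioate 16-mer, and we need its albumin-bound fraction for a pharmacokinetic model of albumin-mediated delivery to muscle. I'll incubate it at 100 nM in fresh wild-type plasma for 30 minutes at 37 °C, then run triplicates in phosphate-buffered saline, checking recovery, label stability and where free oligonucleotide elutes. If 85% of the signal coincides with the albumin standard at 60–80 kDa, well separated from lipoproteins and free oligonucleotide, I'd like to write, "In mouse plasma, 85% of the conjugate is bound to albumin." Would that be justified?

Your checks cover losses on the column, detached label and confusion with free oligonucleotide, and the separation you describe would exclude intact lipoproteins as the main carriers. Dilution in saline could release some bound conjugate, but if 85% remains in a discrete protein peak, little can have been released into the free pool.

That leaves the identity of the protein. Size exclusion reports hydrodynamic size, and albumin shares this region with transferrin, hemopexin and potentially histidine-rich glycoprotein. Palmitate gives you good reason to expect albumin binding, but a fully phosphorothioate backbone also binds proteins in its own right, and can bind some much more tightly.

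Could albumin's abundance settle the matter? At 100 nM, your conjugate could be carried entirely by a protein present at only 1 µM, so its distribution depends roughly on each protein's concentration divided by its dissociation constant. For illustration, albumin at 400 µM with a constant of 2 µM scores 200, while a competitor at 2 µM with a constant of 10 nM also scores 200. They would split the conjugate equally and could give a single peak matching your standard. The column could also favour whichever complex dissociates more slowly. Neither triplicates nor binding to purified albumin would reveal this, yet your model would assign twice the true amount to albumin.

So the sentence would not be justified. You could write, "After incubation in mouse plasma, 85% of the recovered signal co-eluted with albumin in the 60–80 kDa region." Before using it as a model parameter, add an excess of anti-mouse-albumin antibody to the collected peak and rerun it, alongside a control-antibody sample, to measure how much label shifts with albumin. Treat that share as your estimate, allowing for some exchange during handling.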